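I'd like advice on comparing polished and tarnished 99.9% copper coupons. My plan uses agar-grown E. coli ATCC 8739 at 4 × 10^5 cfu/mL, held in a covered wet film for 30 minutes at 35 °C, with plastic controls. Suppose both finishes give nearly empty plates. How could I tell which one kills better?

Empty plates cannot rank finishes, so raise the inoculum to 2 × 10^8 cfu/mL. Metallic copper's 30-minute log reduction of E. coli in wet films doesn't detectably weaken across roughly 10^5 to 10^9 cfu/mL. Keep your agar cultures and timing, because both influence killing. Density findings vary between laboratories, and tarnish may behave differently from bare metal. Therefore, test both densities together on each finish, using shared replicate cultures, matched controls and one exposure short enough for counting. Where log10(control count / copper count) holds within scatter, compare the finishes at the higher load.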